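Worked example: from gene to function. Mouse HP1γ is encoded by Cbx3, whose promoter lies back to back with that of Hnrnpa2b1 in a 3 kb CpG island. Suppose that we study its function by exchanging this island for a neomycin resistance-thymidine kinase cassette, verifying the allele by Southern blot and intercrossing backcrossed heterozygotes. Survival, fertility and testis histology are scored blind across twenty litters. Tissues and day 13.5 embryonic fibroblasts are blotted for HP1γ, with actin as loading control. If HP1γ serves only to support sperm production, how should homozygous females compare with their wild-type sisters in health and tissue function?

Let's draw the island with two arrows pointing away from it, one for Cbx3 and one for Hnrnpa2b1. When we exchange the island, we remove the promoter region of both genes. For the neighbour to escape, it would need an alternative promoter outside the deletion that supplies near-normal expression, and we have no reason to assume one. We should expect severe or complete loss of hnRNP A2/B1, an abundant, widely expressed protein involved in RNA splicing and transport. Its relatives may compensate partly, but we can't count on that across all tissues.

Now let's look at what we put in. The cassette brings its own promoter and can disturb nearby transcription, although that is secondary to deleting the promoters outright. Herpes thymidine kinase is also more than a selection marker, since its expression in spermatids can cause male sterility. That would not explain sickness in females, but it could confound the testis phenotype and even hamper breeding from heterozygous males.

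Would our checks reveal any of this? The Southern blot confirms the intended replacement, and the western confirms loss of HP1γ, while actin says nothing about the neighbour. Backcrossing cannot separate two defects caused by the same deletion. Everything could look correct in what is effectively a double mutant.

So even if HP1γ serves only sperm production, we should not expect homozygous females to match their wild-type sisters. They will probably be impaired through loss of hnRNP A2/B1, possibly with poorer growth, survival or tissue function, though the severity needs measuring. We could not take that as evidence of a wider role for HP1γ. We should measure Hnrnpa2b1 RNA and protein in the tissues and fibroblasts, and instead delete an essential Cbx3 coding exon away from the island, removing the cassette afterwards. With that allele and normal neighbour expression, the hypothesis predicts healthy females.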